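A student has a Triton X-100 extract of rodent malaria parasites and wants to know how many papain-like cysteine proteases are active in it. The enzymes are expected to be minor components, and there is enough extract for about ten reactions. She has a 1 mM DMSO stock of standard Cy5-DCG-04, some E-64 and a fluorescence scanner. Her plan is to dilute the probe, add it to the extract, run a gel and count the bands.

**1. What should she change, and why?**

She should hydrolyse the probe to its free acid before use. Standard Cy5-DCG-04 is an ethyl ester, which helps it enter cells, where esterases remove the ethyl group. An extract may not do this efficiently. When the proteases are scarce, most bands labelled by the ester can be nonspecific, inflating her count and covering faint targets. E-64 competition identifies that background but leaves it on the gel, and extra probe or time may worsen it.

**2. How should she prepare and run the reactions?**

Just before labelling, she mixes 1 µl of stock, 8 µl of water and 1 µl of 100 mM NaOH, giving 100 µM probe in 10 mM NaOH and 10% DMSO. She leaves this for one hour in the dark at room temperature, and no longer, because base can damage the epoxide and dye.

Meanwhile, she buffers the extract with 50 mM sodium acetate, pH 5.5, and 2 mM DTT, and preincubates a control with 10 µM E-64 for 30 minutes. She adds 0.5 µl of probe per 50 µl reaction, giving 1 µM. The buffer absorbs the 0.1 mM NaOH carried over. After one hour in the dark at room temperature, she heats the samples in reducing SDS sample buffer, runs the gel and scans it.

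**3. How does she decide which bands count?**

Only bands competed by E-64 count. Evidence for the acid's advantage is qualitative, so she should compare acid and ester on one gel at equal protein loads, each with and without inhibitor. The acid should keep the sensitive bands and reduce the others. Faint targets call for a time course to find the best ratio of competed signal to background. If targets vanish after hydrolysis, she should check the probe by mass spectrometry, expecting a loss of 28 Da.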